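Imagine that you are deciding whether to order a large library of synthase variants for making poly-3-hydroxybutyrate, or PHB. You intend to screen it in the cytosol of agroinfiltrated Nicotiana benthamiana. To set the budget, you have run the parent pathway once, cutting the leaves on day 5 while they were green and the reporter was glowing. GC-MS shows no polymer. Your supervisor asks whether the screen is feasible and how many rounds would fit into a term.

You cannot answer yet, because the glow tracks protein expression, and cytosolic polymer lags far behind it. A working pathway can look empty on day 5. Run the parent again, infiltrate the same patches afresh on day 5, and harvest on day 13, even if toxicity worries you. If it then clears your pathway-free controls and quantification limit, budget for thirteen days and two infiltrations per round, plus analysis. A shorter schedule might work, but the evidence is thin, so demonstrate measurable polymer in a pilot before counting on one.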